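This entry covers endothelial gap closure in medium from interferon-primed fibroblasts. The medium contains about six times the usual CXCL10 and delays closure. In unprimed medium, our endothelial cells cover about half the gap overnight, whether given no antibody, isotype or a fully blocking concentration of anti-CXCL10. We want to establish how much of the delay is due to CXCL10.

1. Keep the fully blocking concentration. Partial neutralization is needed when normal levels of a chemokine support movement, because stripping it all away also slows cells. Here, full blockade leaves movement in unprimed medium intact, so saturation is appropriate.
2. Plate both media with antibody or equal isotype IgG, so that every comparison shares a plate.
3. Divide the closure gained over isotype in primed medium by the difference between the two isotype groups. This estimates the share of the delay that depends on CXCL10.
4. Repeat with fresh batches to confirm that share.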